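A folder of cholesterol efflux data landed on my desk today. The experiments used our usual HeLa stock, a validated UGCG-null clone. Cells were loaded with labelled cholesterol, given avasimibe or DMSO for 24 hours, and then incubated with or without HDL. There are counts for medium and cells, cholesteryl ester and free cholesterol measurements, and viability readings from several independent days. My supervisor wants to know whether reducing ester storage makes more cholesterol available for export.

Avasimibe with a membrane readout makes me pause, because the drug can suppress glucosylceramide synthase as well as SOAT. In cells that have the synthase, hexosylceramide can fall and ceramide can rise, so ester depletion and good viability do not identify the cause. There I would measure both sphingolipids and compare the phenotype with pactimibe and eliglustat.

This clone is UGCG-null, though, and UGCG encodes that very synthase. Neither the vehicle cells nor the treated cells have any of its activity to lose, and eliglustat would have no target. I can analyse the experiment in the normal way.

1. I will check viability first, since dying cells release label that looks like efflux. Toxic doses come out of the analysis.

2. I will confirm that avasimibe lowered cholesteryl esters relative to DMSO, and see what happened to free cholesterol.

3. For each well, I will calculate percent efflux as 100 × medium counts / (medium counts + cell counts). This allows for differences in loading.

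4. I will subtract the matching value without HDL, separately for drug and vehicle, to obtain acceptor-dependent efflux.

5. I will average replicate wells within each day, then compare drug with vehicle as pairs across days. The day is my unit of replication, and I will give the difference with its confidence interval.

If esters fall and HDL-dependent efflux rises in healthy cells, I will write that avasimibe increases export, consistent with reduced esterification leaving more cholesterol available. If esters fall and efflux holds steady with a narrow interval, storage probably does not limit export under these conditions. The report will name the clone, as it would for any cell line, and I can start on the calculations this afternoon.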